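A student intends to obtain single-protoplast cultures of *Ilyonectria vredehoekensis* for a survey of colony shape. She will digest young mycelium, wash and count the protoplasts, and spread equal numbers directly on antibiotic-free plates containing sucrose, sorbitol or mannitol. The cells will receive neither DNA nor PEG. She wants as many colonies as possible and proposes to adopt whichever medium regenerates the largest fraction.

Regeneration counts measure regrowth, which can rank sugars differently from transformant counts.

**1. When does that difference matter?** It matters in PEG transformation of this species, where 200 g/L mannitol buffer with 40% PEG4000 gives tens of times more transformants than sucrose or sorbitol buffer.

**2. Does it affect her?** No. Her cells meet no DNA or PEG, and regrowth is the very thing she wants.

**3. How should she choose?** She should divide colonies by protoplasts plated and adopt the best medium, expecting sucrose, which beats mannitol several times over for regeneration.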